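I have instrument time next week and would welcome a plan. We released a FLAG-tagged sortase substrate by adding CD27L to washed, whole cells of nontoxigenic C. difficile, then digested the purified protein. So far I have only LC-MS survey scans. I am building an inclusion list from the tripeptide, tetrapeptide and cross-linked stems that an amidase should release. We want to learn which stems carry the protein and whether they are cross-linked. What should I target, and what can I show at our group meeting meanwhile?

Add stems that begin at D-Glu before you run anything. CD27L is only presumed to be an amidase, and whole cells bring hydrolases of their own. Anchors prepared this way can lack L-Ala, so your list could miss real products and misname others.

1. Enumerate every stem with and without L-Ala, allowing either or both halves of a dimer to be shortened. End the protein's peptide at the sorting-motif threonine. Use increments of 71.0371 Da for Ala, 129.0426 for Glu, 172.0848 for meso-diaminopimelate (mDAP) and 57.0215 for Gly.

2. Target additions of 372.164 Da (positions 2–4), 301.127 Da (positions 2–3), 358.149 Da (positions 2–4 with Gly last) and 673.292 Da (the first two cross-linked). The first is the likeliest main form. It is already on your list as the tripeptide, which has an identical formula.

3. Let fragmentation distinguish those two. A stem starting at Glu can shed 129.043 Da while keeping Ala, leaving y ions 243.122 Da heavier than the bare peptide's. C-terminal Ala leaves as 89.048 Da. A true tripeptide should shed 71.037 and 200.080 Da. Insist on several agreeing ions that the protein's residues cannot account for.

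4. Establish the connections. Look for threonine-containing y ions with mDAP alone (+172.085 Da) to locate the attachment. In the 673.292 Da dimer, C-terminal loss of the single alanine argues that it is not bridging the stems, supporting a 3→3 link.

5. Check for coeluting relatives. Forms with no alanine strengthen the case for trimming. Treat a readily lost extra 18 Da as a possible water adduct.

For the meeting, show any 372.164 Da stem with D-Glu first, mDAP in the middle and D-Ala last. Label the order provisional and the stereochemistry inferred. Evidence across proteins and strains is lacking, and the responsible enzyme is unknown. A digest of purified, enzyme-free walls would test whether CD27L is sufficient.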